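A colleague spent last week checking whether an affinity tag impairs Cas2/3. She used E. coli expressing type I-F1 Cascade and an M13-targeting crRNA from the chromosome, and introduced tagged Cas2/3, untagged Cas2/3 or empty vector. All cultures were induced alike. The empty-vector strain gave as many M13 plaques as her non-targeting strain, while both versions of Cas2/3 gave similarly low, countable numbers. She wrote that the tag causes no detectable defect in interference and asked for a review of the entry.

Her conclusion stands. Plaque counts mislead when Cascade suppresses M13 by binding alone, as type I-F1 Cascade can, because even a dead Cas2/3 then appears functional. Her empty-vector strain, however, contains Cascade and the targeting crRNA and is fully susceptible. Protection under her conditions therefore requires Cas2/3, and plaques are a fair test of the tag.

She should divide each titre by the non-targeting titre, compare tagged with untagged protein across independent cultures, and report those plating efficiencies with their scatter. Her claim needs no further assay.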